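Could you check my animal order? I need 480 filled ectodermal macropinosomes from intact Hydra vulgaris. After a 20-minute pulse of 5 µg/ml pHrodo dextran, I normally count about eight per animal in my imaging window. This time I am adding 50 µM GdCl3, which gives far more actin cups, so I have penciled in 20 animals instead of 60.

Order 60 for treatment, because 480 / 8 = 60. Under these conditions gadolinium markedly increases cups without detectably increasing filled macropinosomes. Cups can accumulate by lingering or failing to close, so their abundance does not predict completed engulfment. Twenty animals would probably give you only about 160 vesicles.

The uptake evidence is limited, and a modest gain is possible. To check, pulse treated and control animals together, wash, and count filled vesicles in at least three independent preparations. Reduce the order only if that count rises.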